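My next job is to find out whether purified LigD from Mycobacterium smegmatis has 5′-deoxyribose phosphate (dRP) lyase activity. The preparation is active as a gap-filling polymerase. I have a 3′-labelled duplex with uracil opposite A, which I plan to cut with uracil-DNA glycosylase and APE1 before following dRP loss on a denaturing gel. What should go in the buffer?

I would ordinarily omit metal and nucleotide, since lyase chemistry needs neither. But Bacillus subtilis LigD looks falsely inactive that way, because it detectably releases dRP from this kind of gap only when it can fill it. That dependence isn't established for my enzyme, so I need a comparison. I'll run Mn²⁺ reactions with and without the templated dTTP, starting at 10 µM and adjusting. I'll count unsealed dRP-free strands plus sealed product against a no-LigD lane. If dTTP gives much more release, the nucleotide-free assay under-reports my enzyme, and dTTP stays in.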